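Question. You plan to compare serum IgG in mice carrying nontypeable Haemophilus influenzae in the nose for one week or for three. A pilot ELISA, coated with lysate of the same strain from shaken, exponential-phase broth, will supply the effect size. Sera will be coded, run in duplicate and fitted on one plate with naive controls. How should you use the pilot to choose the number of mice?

Model answer. Variation between plates would ordinarily be a concern, but all the pilot sera share one.

The estimate does, however, rest on cells grown in one way standing in for cells that lived in another. Bacteria change their proteins with their way of life, and an antibody goes uncounted if its target is missing from the assay. These mice meet bacteria settled on a mucosal surface, while the plate offers rapidly dividing, suspended ones. The pilot could therefore shrink a real difference, leading you to use too many mice or abandon the experiment.

In pneumococcal carriage, antibodies react more strongly with biofilm lysate than with broth lysate, probably for this reason, provided the coating strain forms good biofilms. Broth coating can even conceal group differences. For Haemophilus this is only a suspicion, which the pilot should test.

Confirm biofilm formation with crystal violet, then lyse washed biofilms and broth cells identically. Coat at equal protein, starting at 2 µg/mL, and test every serum on both. If the suspicion holds, carriers should read higher on biofilm lysate while naive mice stay low. Estimate the difference and variance on each coating before fixing group sizes or accepting that duration has no effect.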